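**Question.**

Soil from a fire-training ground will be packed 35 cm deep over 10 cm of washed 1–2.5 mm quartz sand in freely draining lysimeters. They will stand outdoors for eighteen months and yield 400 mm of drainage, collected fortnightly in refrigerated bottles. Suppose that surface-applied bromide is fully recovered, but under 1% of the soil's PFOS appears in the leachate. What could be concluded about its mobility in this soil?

**Model answer.** A leak in the collection system is the obvious concern, but full bromide recovery excludes it.

More important is that release is measured on the far side of a second material, assumed to do nothing. A finely divided material presents so much surface that it can strip a dilute substance from solution. For example, an enzyme that remodels sugar chains can seem feeble on paper, probably because it clings to the fibres and reaches few chains.

Here the initially clean sand can store what the soil releases. Leachate would then understate leaching, and the soil would be credited with retention that occurred beneath it. Bromide, which is not surface-active, would reveal none of this.

The result therefore cannot establish that PFOS is immobile in the soil. Although quartz sorbs little, air-water interfaces in drained sand delay PFOS by about 65 mm of drainage per centimetre. That estimate could be out severalfold, but it implies 650 mm for this bed, against 400 mm available.

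The sand should be extracted with its pore water and entered in a mass balance alongside soil and leachate. A better design would omit it, or limit any underlayer's delay to about 40 mm, and would be checked by comparing PFOS and tracer breakthrough under realistic unsaturated flow.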